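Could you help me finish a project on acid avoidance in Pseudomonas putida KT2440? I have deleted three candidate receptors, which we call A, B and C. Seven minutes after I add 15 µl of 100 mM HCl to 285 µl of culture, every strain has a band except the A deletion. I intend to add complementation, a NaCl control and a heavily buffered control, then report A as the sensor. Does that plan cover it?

A dose like yours can change the pH of the whole chamber. It mixes to 100 × 15 / 300 = 5 mM, enough to drop some broths by about two units. The A mutant could lose its band under those conditions and still escape acid as well as wild type. Your proposed controls would miss that, since none varies gradient and background independently.

I would proceed in this order.

1. Titrate both fresh and spent medium, noting the pH at 5 mM acid.
2. Build the AB, AC, BC and triple deletions. B and C could each conceal the other's loss.
3. Make the decisive measurement with a microinjection needle releasing 25–100 mM HCl into 270 µl, starting near 0.4 picoliters per minute. This sustains a local gradient without shifting bulk pH. Lower the pressure if cells are pushed.
4. Capture 30 frames per second, covering five seconds before insertion and 10–30 afterward. Wild type should withdraw within about ten seconds, while a swimming but nonchemotactic mutant stays evenly spread.
5. Remove background, make 0.2-second projections, and count elongated tracks. Express counts as 100 × count / preinsertion mean. Collect three or more movies per strain and test strain by time with repeated-measures ANOVA.
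6. Combine the acid with a known attractant your medium lacks. Specifically acid-blind strains should reach the tip, whereas the others should collect beyond a cleared zone.
7. Find the lowest acid concentration that clears 60 µm for each strain. These needle values overstate actual exposure. Repeat with other acids and strong buffers on either side of your medium's pH, as base attraction may use other receptors.

If only strains lacking both B and C stop fleeing, those two act redundantly. If the A mutant flees faster, A probably modulates the response. If it fails to flee, your assignment is supported, though direct proton sensing remains unproven. Evidence that band assays mislead comes from one other species, so let your movies decide.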